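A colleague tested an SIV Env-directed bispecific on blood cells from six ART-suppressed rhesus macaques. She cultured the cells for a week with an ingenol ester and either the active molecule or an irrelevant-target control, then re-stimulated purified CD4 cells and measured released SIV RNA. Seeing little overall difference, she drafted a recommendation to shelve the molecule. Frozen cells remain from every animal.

Both arms spent a week in a PKC agonist before the readout stimulation. That exposure alone may lower the second response, leaving little for a bispecific to remove. Her design cannot distinguish this from a failed molecule. The evidence is limited and comes from human cells, so she should check each macaque directly.

She should repeat the assay with replicate vehicle (V), ingenol-only (A), ingenol-plus-control (C), and ingenol-plus-active (T) cultures, matching bispecific concentrations and maintaining antiretrovirals. After seven days, she should re-stimulate equal viable CD4 numbers from every arm for three days.

The crucial RNA ratio is A/V. Under a rule set before viewing the new T values, she should flag animals whose drop exceeds replicate variation. After confirming that C/A is near one and C is comfortably quantifiable, she can calculate 100 × (1 − T/C) from medians and apply a rank test.

All six animals belong in the report, both pooled and grouped by flag. Null results in flagged animals leave killing ability unresolved, so shelving the molecule now is premature.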